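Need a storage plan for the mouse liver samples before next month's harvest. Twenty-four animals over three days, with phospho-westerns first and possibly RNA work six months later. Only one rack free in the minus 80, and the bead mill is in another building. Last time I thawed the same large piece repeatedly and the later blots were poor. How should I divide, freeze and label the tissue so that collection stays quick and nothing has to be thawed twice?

Cut each liver into single-use pieces at harvest and snap-freeze them in separate tubes. I'd take four per mouse: two of 30 to 50 mg for westerns, one of 15 to 25 mg for RNA, and a spare. Those 96 tubes fit in two 81-place boxes. Put protein pieces in one and RNA pieces and spares in the other, which can stay undisturbed.

Prelabel cryo-rated, mill-compatible screw-cap tubes with animal ID, date and P1, P2, R or S, and print a box map. Weigh a practice piece so you can cut by eye. Sample the same lobe each time and get the protein pieces into liquid nitrogen first, ideally within a minute or two, because phosphorylation changes quickly. Do eight mice daily, balancing groups across days and matching time of day and feeding status.

Carry samples to the mill on dry ice. Add beads and cold lysis buffer with protease and phosphatase inhibitors immediately before milling, then clear the lysates and freeze single-use aliquots, allowing a third box for these.

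The RNA pieces will keep for six months at minus 80 without RNAlater. When their turn comes, put them into TRIzol still frozen and homogenize immediately.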